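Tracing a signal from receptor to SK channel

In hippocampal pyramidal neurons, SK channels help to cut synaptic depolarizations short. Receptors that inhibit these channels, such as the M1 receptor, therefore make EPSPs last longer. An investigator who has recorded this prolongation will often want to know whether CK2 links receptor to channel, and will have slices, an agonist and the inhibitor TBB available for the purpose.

EPSP decay reflects several conductances, and CK2 inhibition can slow it even when SK channels are blocked. Normalizing after pre-incubation conceals this, so an agonist that still inhibits SK can seem ineffective.

Measure the current itself. Under perforated-patch clamp in TTX and XE-991, step from −50 to +10 mV for 100 ms. Record tails at baseline, in agonist, then in 100 nM apamin. Subtract the apamin tail from the other two and divide agonist by baseline. Inhibiting a required kinase moves this fraction toward 1 relative to vehicle. Reports vary, so test TBB alone on your own EPSPs.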